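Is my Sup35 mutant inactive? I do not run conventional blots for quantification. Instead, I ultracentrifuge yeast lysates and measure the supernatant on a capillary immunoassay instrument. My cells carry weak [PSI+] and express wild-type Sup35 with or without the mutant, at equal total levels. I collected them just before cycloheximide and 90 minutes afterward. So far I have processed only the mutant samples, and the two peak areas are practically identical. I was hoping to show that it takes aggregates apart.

Process the wild-type samples before deciding. Weak [PSI+] aggregates keep taking up monomer when synthesis has stopped, so the control peak should get smaller. Equal peaks in your mutant could mean that release is offsetting all of that loss. Changing the detector does not change these kinetics.

Divide the later peak area by the earlier one for each culture, and test whether the mutant ratio is higher than the wild-type ratio. Whether it exceeds 1 does not decide the question.

Next, repeat with five or more cultures per strain, giving half of each cycloheximide and the other half cycloheximide plus 3 mM guanidine hydrochloride. Blocking Hsp104 this way must significantly lower the mutant ratio and bring back the fall. That argues against the mutant simply being unable to incorporate. The treated wild type shows guanidine's general effect.

Because you centrifuge, also confirm on a semi-denaturing agarose gel that the supernatant signal is monomeric. Polymers shrink during treatment and may escape pelleting. If everything holds, you have indirect evidence of enhanced resolubilization, though no release rate.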